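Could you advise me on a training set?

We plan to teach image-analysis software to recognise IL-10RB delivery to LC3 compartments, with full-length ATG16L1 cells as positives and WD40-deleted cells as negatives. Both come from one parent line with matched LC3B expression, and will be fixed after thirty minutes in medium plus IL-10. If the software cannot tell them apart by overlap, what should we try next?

Unequal LC3B would be the usual suspect, but yours is matched.

Consider instead that you are photographing a passing state, and that states which end quickly are seldom caught, however often they begin. In yeast, a mark on histones newly laid at a DNA break likewise stays flat until its erasing enzymes are inhibited, probably because removal keeps pace.

IL-10RB barely overlaps with LC3 after cytokine alone, probably for a similar reason. Your positives would resemble negatives, and you might discard perfectly good software.

Make new images after bafilomycin A1 pretreatment of both lines. Try 75–100 nM for one to two hours, then add about 50 ng/ml IL-10 without removing the drug. Bafilomycin abolishes certain WD40-dependent responses, but it brings this one into view. Check by hand that the full-length cells have the larger fraction of LC3-positive receptor vesicles, and then retrain.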